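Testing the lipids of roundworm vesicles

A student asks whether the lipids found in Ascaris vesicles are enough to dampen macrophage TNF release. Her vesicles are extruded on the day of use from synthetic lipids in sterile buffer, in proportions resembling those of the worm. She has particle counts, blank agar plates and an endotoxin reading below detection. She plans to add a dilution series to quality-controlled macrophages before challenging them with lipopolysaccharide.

Her plan can go ahead as written. Extra precautions are needed when vesicles come from cultured gut worms, which may carry mycoplasma that survives standard antimicrobials, evades plating and endotoxin assays, and enters the vesicle fraction. Such cultures call for ciprofloxacin in both washes and medium, with a specific test on every daily harvest.

These vesicles, however, are assembled from synthetic lipids in sterile buffer. No worm or conditioned medium enters the preparation, so that route of contamination is absent. Adding ciprofloxacin would merely introduce another variable.

She should pretreat the macrophages with each dilution, apply a fixed lipopolysaccharide challenge and measure TNF against challenged cells given buffer alone. Unchallenged wells with and without vesicles show whether the lipids are themselves stimulatory. Vesicles of an unrelated composition reveal nonspecific lipid effects, while a viability assay distinguishes suppression from cell death. The upper bound on endotoxin contributed by the preparation is the detection limit for the stock multiplied by the fraction of well volume added. Ordinary aseptic handling is sufficient.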